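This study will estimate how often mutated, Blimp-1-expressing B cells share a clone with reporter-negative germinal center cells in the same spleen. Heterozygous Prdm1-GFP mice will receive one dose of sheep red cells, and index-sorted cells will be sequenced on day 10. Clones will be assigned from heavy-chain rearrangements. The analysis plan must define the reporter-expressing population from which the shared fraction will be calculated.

Define the population using GL7 and GFP intensity jointly, starting from B220-positive, IgD-low, CD95-positive events. This workable definition includes GL7-positive cells expressing GFP and GFP-bright cells that are low or negative for GL7. The latter carry germinal center levels of mutation, so requiring GL7 would omit relevant cells from the estimate.

GL7-negative dim cells and conventional plasma cells will be excluded because most are unmutated at this stage. GL7-low dim cells, whose status is uncertain, will be held apart. Clonal sharing will be calculated from the mutated sequences in the retained fractions.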